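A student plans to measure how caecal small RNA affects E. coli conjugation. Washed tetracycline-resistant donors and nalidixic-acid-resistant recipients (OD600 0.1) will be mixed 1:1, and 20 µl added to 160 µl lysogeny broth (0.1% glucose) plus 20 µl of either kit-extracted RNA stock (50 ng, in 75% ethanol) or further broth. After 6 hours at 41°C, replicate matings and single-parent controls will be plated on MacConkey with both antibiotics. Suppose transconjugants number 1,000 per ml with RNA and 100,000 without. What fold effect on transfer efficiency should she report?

Plating on both antibiotics counts recipients that have acquired the plasmid, together with their descendants. After six hours in broth, that count depends on how well the parents grew, how often they met and transferred the plasmid, and how much the transconjugants then multiplied. It reflects transfer efficiency only if growth is comparable or accounted for.

Could the extract change growth? The RNA is negligible as food, since 50 ng in 200 µl is 0.25 µg per ml, against roughly 15 mg per ml of nutrients in the broth. Its solvent is much more important. Adding 20 µl of 75% ethanol to a final volume of 200 µl gives 7.5% ethanol, while the control receives none. That concentration severely inhibits or stops E. coli growth, especially at 41°C, and it disturbs the membranes on which conjugation depends.

The cultures start at an OD600 of about 0.01, or roughly 10 million cells per ml. The control can grow around a hundredfold in six hours, whereas the treated culture may barely grow or may lose viability. Because encounters depend on both donor and recipient densities, ethanol alone could easily produce the whole difference. The single-parent controls check only that neither parent grows on the double selection, so they would not reveal this.

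She should therefore report no fold effect of RNA on transfer efficiency. She has 100-fold fewer transconjugants with RNA plus ethanol, and the RNA's contribution cannot be separated out.

She should repeat the experiment with the RNA precipitated, dried and redissolved in nuclease-free water, adding the same volume of water or a mock extract to the controls. She should also count donors and recipients on their respective single antibiotics at the start and end. If growth is comparable, the ratio of transconjugants per recipient between the two conditions will give the fold effect she wants.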